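A tube of mouse blood left on ice for two hours can lose most of its plasma arginine. An enzyme probably keeps converting this amino acid into ornithine, which rises sharply.

Similarly, Medicago roots cut up an applied chitin fragment within minutes. They receive less intact signal than intended, and so seem less sensitive than they are. In both cases, material changes while the experimenter assumes that it is constant.

Exercise.

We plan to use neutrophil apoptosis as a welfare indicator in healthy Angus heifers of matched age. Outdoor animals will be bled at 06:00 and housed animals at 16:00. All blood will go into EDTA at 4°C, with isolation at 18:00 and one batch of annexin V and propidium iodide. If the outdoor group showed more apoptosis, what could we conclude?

Solution. One group's blood has twelve hours to change, and the other's has two. Living cells correspond to arginine or intact chitin, and apoptotic cells to the products. Outdoor life would be blamed for deaths that occurred in the tube, so nothing about welfare would follow.

Even from healthy cattle, a third or more of neutrophils are apoptotic after twelve refrigerated hours, whether in EDTA or acid citrate dextrose. About 90% remain viable up to three hours. Whole blood therefore needs prompt delivery. Bleed both groups at the same time of day, start isolation within three hours of the first draw, and record each tube's delay, balancing it between groups.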